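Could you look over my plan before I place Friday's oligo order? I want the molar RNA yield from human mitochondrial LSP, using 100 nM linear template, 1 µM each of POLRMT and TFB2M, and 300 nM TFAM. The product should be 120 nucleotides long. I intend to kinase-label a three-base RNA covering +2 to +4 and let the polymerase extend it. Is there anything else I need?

Change the order to the trimer covering +1 to +3, and label its 5′ phosphate as planned. Three identical bases may look likely to slide, yet POLRMT extends this primer cleanly. Your version seems better secured by its different final base, but it primes badly and would probably understate the yield. Dropping to two bases is no remedy, since the dinucleotide is the one that slips or gets trapped as a dead-end product. When the oligo arrives, supply all four unlabeled NTPs and verify your 120-nucleotide band before quantifying anything.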